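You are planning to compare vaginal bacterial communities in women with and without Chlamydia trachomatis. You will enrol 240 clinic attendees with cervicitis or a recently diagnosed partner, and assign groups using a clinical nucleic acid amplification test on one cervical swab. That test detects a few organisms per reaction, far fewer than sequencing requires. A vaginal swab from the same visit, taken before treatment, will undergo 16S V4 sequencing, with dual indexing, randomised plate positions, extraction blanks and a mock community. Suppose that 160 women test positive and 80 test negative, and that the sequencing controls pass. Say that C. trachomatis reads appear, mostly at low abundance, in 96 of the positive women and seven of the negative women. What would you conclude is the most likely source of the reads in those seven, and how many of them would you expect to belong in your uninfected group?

Seven of 80 is nearly 9% of the negative group, which is a lot to attribute to stray reads. Dual indexing limits misassignment, and the passing blanks and mock community argue against widespread contamination. The positive samples mostly contain few chlamydial reads, making them poor sources for leakage into neighbouring wells. An isolated transfer remains possible, but seven seems unlikely. Misclassification is also a small concern, because Chlamydia's V4 sequence is very different from those of ordinary vaginal bacteria.

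How could the less sensitive method find something that the clinical test missed? The detection limit applies to organisms that reach the reaction, and the two methods received different swabs. One cervical swab can collect too few infected cells, while a vaginal swab can pick up organisms shed from the cervix or urethra, or carried from the rectum. These women were also at high risk. Two thirds tested positive, and every negative woman had cervicitis or a diagnosed partner.

I can check whether the numbers fit. Sequencing detected 96 of 160 known infections, or 60%. At that rate, seven detections would imply about 12 infections among the negative women. The cervical test would then have caught 160 of 172, or 93%, which is entirely plausible for a single swab. Missed infections may carry fewer organisms, making this calculation rough, but it requires no unusual failure of the test.

Dismissing the reads would therefore leave infected women in my comparison group and tend to blur any community difference. The same arithmetic suggests that about five more could be hidden among the 73 without reads. DNA recently deposited by a partner could explain an occasional case without infection, so I cannot be certain about any individual.

I conclude that the reads most likely come from real infections missed by cervical sampling, and I expect only about one of the seven, plausibly none to two, to belong in the uninfected group. I would hold them out of it pending a targeted amplification test on their vaginal samples.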